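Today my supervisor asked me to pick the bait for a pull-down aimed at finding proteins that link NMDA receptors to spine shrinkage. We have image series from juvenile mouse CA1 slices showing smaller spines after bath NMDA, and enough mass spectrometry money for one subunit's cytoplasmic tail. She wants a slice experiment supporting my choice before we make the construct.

The whole protein list will depend on assigning the subunit correctly, so my supporting experiment has to interrupt the actual trigger. For shrinkage, that is agonist binding to GluN2B, relayed by its tail independently of ion passage.

That rules out Ro 25-6981 as my deciding test. Spines keep shrinking under this allosteric drug even when NMDA receptor current drops by half, so I could end up discarding the right bait. I need competition at the GluN2B glutamate site, which conantokin-G provides.

I will interleave vehicle slices with slices kept in 2 µM peptide from 40 minutes before the first stack to the last. After 30 minutes of baseline, each gets 20 µM NMDA for 3 minutes. My readout is background-subtracted, brightness-corrected spine fluorescence at 50–60 minutes divided by its baseline mean, averaged per mouse.

If the peptide largely preserves volume, I will propose the GluN2B tail. I cannot claim a particular receptor assembly, since mixed GluN2A/GluN2B receptors are inhibited too. A tail replacement would be the direct test of my chosen domain.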